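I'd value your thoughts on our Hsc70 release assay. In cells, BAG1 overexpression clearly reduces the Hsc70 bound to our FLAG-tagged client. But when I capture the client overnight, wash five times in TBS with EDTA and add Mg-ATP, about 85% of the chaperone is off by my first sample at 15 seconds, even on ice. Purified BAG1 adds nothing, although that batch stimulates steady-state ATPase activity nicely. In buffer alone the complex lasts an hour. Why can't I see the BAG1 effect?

Your ATP-only release is too fast to reveal BAG1, probably because overnight capture and EDTA stripped Mg-ADP from Hsc70. Nucleotide-free Hsc70 holds client but releases it as soon as ATP binds, bypassing the ADP dissociation that BAG1 accelerates.

1. Capture for an hour or two, replacing EDTA with 5 mM magnesium chloride and including ADP.
2. Preload the beads for 15 minutes with 0.1 to 1 mM ADP and 5 to 10 mM phosphate, which slows ADP release. Slower release afterwards supports this diagnosis.
3. Remove free ADP, keep the phosphate, and immediately add 1 mM ATP with or without 1 to 5 µM BAG1. Sample on ice from 10 seconds.

If release remains too fast, raise the ADP:ATP ratio, or use stopped-flow with a fluorescent client peptide.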